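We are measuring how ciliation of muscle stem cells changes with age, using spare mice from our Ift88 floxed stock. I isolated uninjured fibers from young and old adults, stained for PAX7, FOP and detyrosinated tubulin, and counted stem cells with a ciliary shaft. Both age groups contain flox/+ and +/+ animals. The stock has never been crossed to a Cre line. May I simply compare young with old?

Your counts reflect how many stem cells build a cilium, a process that requires Ift88. When Cre deletes one copy in these cells, ciliation and regeneration can both fall, making such heterozygotes unsuitable as normal controls. Your stock contains no Cre, so the floxed allele remains intact and every mouse has two working copies. Go ahead and combine the genotypes within each age. Calculate the percentage of PAX7-positive cells bearing a shaft for each animal, then compare the age groups with the mouse as the unit of analysis.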